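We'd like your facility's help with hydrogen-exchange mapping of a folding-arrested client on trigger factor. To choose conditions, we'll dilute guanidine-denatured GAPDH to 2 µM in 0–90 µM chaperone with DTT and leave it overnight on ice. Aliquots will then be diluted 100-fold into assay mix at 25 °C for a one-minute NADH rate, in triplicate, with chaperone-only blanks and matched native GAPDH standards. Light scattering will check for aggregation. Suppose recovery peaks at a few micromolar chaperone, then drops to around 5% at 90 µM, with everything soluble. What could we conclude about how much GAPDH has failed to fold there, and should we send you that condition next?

A one-minute NADH rate counts working GAPDH active sites shortly after dilution. To turn that into a fraction folded, I have to assume that every folded subunit is active. But GAPDH works as a tetramer, so a chain must fold, become free of chaperone and find partners before it registers. A block at any of those stages would lower the rate.

Some simpler explanations are covered. Chaperone-only blanks handle background activity, and native standards matched for chaperone and residual guanidine handle inhibition of the finished enzyme. DTT protects the catalytic cysteine, while scattering argues against large aggregates. None of these distinguishes an unfolded chain from a folded subunit that has not assembled.

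That distinction matters most at 90 µM, where trigger factor is in 45-fold excess. It could hold chains unfolded by rebinding them continually. It could also bind the exposed assembly surfaces of largely folded monomers or dimers and keep them apart. Both would give a recovery peak at low chaperone, where aggregation is suppressed, followed by soluble, inactive protein at high chaperone. Native tetramers bury those surfaces, so the standards might be unaffected. Nor does dilution settle it: even if the chaperone lets go, GAPDH is then at 20 nM, with only a minute to assemble.

I could therefore conclude that about 95% of the activity has not been recovered, while the fraction that failed to fold could be anywhere from very little to nearly all. Sizing the complex would leave the same ambiguity, but hydrogen exchange can address it directly, provided we can detect GAPDH peptides under so much trigger factor.

Send that condition for a small pilot with one short labelling pulse, alongside native and fully exchanged GAPDH references, before committing to full mapping. If the domain cores lack protection, I would proceed with it as a folding-arrested client. If they are protected like native protein and mainly the subunit interfaces are exposed, I would treat it as arrested assembly and choose another condition or client.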